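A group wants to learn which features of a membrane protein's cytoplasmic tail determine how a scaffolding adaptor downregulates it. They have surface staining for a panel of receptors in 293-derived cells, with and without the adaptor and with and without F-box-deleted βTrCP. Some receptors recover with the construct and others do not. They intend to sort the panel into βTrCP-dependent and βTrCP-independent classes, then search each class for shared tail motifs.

Assign the classes using a βTrCP1/βTrCP2 double knockout with separate add-backs. The reason follows from how each label arises.

Recovery with the dominant negative requires both that the receptor depends on βTrCP and that the construct interrupts its particular fate. The second condition can fail at every dose, even while other receptors recover. The unrescued class may therefore mix dependent and independent receptors, confounding the motif search. Evidence is too limited to predict how many are mislabeled.

Each signal is a baseline multiplied by the fraction the adaptor spares. Treatments and cloning can shift baselines, so cancel them within each condition using R = signal without adaptor / signal with adaptor. No activity gives R = 1.

If an SCF ligase acts, both MLN4924 and dominant-negative Cullin1 should lower R. Test both, although neither identifies the F-box protein.

Leftover βTrCP can sustain R, so disrupt both genes and sequence every allele, subcloning mixed PCR products. There may be three or more copies. If early cuts yield no clones, target the WD40 repeats, allowing for residual activity.

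Clonal changes can also lower R, so require recovery after stable add-back. Test each paralog alone, because they can contribute unequally, as in Vpu's preference for βTrCP2.

A ligase-binding mutant should match the wild-type adaptor once the ligase is gone and diverge when it returns, so compare them in every line. Shared residual activity suggests another mechanism, whereas a persistent gap may mean the mutation disrupts other partners.

Abundance can change apparent dependence, so titrate each receptor. Measure total and surface protein, which can recover separately, and include known dependent and insensitive controls.

Label a receptor dependent when R falls toward one and rebounds with add-back. Label it independent when downregulation persists in a verified knockout that rescues the dependent control. Then search for motifs, remembering that dependence does not prove direct ubiquitination.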